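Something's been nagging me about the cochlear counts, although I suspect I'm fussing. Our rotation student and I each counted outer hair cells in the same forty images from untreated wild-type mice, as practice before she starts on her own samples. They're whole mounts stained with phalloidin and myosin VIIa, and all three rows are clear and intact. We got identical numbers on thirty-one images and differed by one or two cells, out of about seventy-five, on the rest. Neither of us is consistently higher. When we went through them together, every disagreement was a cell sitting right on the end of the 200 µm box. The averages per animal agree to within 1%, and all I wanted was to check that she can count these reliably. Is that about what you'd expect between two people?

Yes, that's very good agreement. A difference of one or two cells in seventy-five on a minority of images, with neither of you consistently higher and animal averages within 1%, shows that she can count these reliably.

You can remove most of the remaining differences with a boundary rule: count cells touching the left end of the box and exclude those touching the right. Put that in the protocol and let her start on her own samples. There's no need to recount the forty.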